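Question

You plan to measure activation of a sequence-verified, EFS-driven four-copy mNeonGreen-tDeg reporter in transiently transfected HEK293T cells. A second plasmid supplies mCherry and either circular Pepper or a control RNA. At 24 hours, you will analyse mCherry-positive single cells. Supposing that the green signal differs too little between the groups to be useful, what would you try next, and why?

Model answer

Poor delivery of the Pepper plasmid is the usual suspect, but gating on mCherry already restricts analysis to cells that received it.

The design relies on a protein being cleared while an introduced promoter keeps replenishing it. Proteins made in excess often persist, plausibly because their controls have limited capacity. Thus an overexpressed amoeba protein can appear permanently attached to the centrosome, which it normally visits for only minutes.

Here the persisting species would be unbound reporter. It inflates the ratio's denominator, so Pepper seems ineffective, and pushing for more reporter would aggravate matters.

I would weaken the promoter. Although milder than full CMV, EFS is too strong to keep this reporter dark in these cells, probably because synthesis outstrips degradation, and yields about twofold activation. I would test UbC and miniCMV with both RNAs at 24 hours, holding RNA expression constant. Both should give nearly dark controls, with about tenfold activation for UbC and sixfold for the dimmer miniCMV. I would adopt UbC if that ranking held.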